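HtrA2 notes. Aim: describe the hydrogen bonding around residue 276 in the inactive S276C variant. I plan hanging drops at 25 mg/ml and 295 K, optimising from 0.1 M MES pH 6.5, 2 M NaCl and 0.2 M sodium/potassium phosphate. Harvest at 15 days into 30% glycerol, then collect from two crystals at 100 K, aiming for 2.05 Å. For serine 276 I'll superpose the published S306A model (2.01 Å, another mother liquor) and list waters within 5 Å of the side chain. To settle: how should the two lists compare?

Let's draw the two side chains first. A serine oxygen hydrogen-bonds to water at about 2.8 Å. A cysteine sulfur is larger and a weaker partner, preferring roughly 3.3 Å. If the fold stays put, any water held by that hydroxyl has to move, become less ordered or leave. Waters held by neighbouring backbone groups have much less reason to change.

Could the mother liquor do the same thing? We have 2 M salt, phosphate and a glycerol soak, and these can rearrange exposed waters, as can different lattice contacts. To mislead us about the hydrogen bonding, though, they would have to disturb a water bound directly to residue 276. A sheltered water with several protein partners usually survives a change of conditions, so this is a modest risk there and a larger one at the edge of our 5 Å sphere. We can check whether comparably buried waters elsewhere match, and whether an ion, glycerol or symmetry mate sits nearby.

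Then there's detection. Resolutions of 2.05 and 2.01 Å are effectively equal, and both should show well-ordered waters. Weak ones depend on the model builder, and a shift from 4.9 to 5.1 Å changes the list without changing the chemistry. We should therefore match individual sites and inspect omit maps from each crystal. Those two crystals test reproducibility, though they share any solvent effect.

So we expect largely overlapping lists, with any water bonded directly to the serine displaced or missing in S276C, and perhaps one or two uninformative differences at the edge. Whether that water moves or disappears needs the maps. If it changes in both crystals while its well-ordered neighbours persist, the substitution is the likeliest cause. A difference in total count alone would tell us little, and linking the change to inactivity would need further evidence.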